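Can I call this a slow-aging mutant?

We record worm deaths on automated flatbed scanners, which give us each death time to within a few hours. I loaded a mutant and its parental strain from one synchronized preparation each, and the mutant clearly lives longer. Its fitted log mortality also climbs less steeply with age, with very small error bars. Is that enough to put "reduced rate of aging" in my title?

Not yet. Precise death times cannot tell you how another batch would behave. Fitted slope and baseline mortality compensate for each other, so the same survival benefit can divide quite differently next time. The evidence for this comes from mice, so test it in your worms.

Grow independent batches, fit each separately, and compare the mutant's slope effects using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²). Do likewise for baseline. Use that title only if the flattening recurs at a similar size. Meanwhile, report longer survival, with curves and a Cox hazard ratio.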